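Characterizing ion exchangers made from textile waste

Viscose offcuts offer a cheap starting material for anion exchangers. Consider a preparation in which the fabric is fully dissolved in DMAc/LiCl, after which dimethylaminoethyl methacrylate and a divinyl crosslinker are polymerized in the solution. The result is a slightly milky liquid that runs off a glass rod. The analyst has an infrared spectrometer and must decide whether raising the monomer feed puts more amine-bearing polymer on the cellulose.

The decisive operation comes before precipitation. A liquid of this kind may carry many crosslinked polymer particles, each some 30 µm across. If it goes straight into water, cellulose forms around them, and even Soxhlet extraction leaves them in place. Their ester groups absorb just as those of grafts do, so apparent grafting may be an order of magnitude too high. While the cellulose is in solution, however, the particles can be removed mechanically.

First inspect a drop under a dark-field microscope and save some whole mixture. Dilute the working sample to five times its volume with DMAc containing about 6.6 wt% LiCl, keeping moisture out. Centrifuge for 10 minutes at about 1,450 × g, decant, and keep the pellet. Pass the liquid through a sintered funnel with 10–16 µm pores. Any remaining particles call for further dilution and a longer spin.

Next, run the clear filtrate into excess deionized water, using about 500 mL for 50 mL. Steep the solid for about five days, with fresh water every other day, and wash the pellet and saved mixture in the same way. Dry all three under vacuum to constant mass and collect their spectra.

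For each feed, report the filtrate product's ratio R = I(1724 cm⁻¹)/I(897 cm⁻¹), with the pellet mass as a separate quantity. The bias has not been established for viscose, so measure it by comparison with the whole mixture's R. Expect pellet bands at 1724, 2769 and 2824 cm⁻¹. A further band at 897 cm⁻¹ means that cellulose has precipitated or crosslinked, and the filtrate may not represent the batch.

The procedure is unsuitable for set gels or undissolved fibers, and low feeds may give too few particles to pellet. Fine gel and entangled chains can also escape it, so R does not demonstrate bonding. A sensible but unvalidated check is to process cellulose solution blended with separately polymerized monomer and crosslinker. Mass percentages require calibration with known blends.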